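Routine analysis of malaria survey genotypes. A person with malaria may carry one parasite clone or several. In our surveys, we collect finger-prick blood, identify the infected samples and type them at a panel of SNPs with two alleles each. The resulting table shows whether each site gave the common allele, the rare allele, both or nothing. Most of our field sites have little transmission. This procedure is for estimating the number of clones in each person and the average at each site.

1. Before running THE REAL McCOIL's categorical method, set maxCOI to the largest count that independent local genotyping credibly supports, with M0 no higher. This is the key decision. A generous cap can let single-clone samples with no heterozygous calls receive very high estimates, inflating the mean.
2. Apply that rule at every site, letting the value differ, because too low a cap hides complex infections.
3. Count genotyped infections when judging sample size, because each locus needs 20 by default.
4. Inspect samples with many missing or minor-allele calls, as they are most vulnerable.
5. Check each estimate m by averaging 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. This gives the heterozygosity expected for unrelated clones, so a much lower observed value is suspect.
6. Vary caps and starting values, because this guidance rests on simulations. Jumps in homozygous samples indicate artifacts. Without local data, report several caps.
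7. At high transmission, avoid tight caps, which truncate real counts. Consider varcoding there, although it tends to undercount.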